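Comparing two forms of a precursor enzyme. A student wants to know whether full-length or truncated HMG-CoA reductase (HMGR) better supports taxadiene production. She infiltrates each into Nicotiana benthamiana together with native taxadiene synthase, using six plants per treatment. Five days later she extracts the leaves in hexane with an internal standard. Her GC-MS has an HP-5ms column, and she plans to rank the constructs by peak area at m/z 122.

The design needs two further treatments: each reductase without the synthase. Both forms raise a leaf compound that elutes roughly 0.1 minute ahead of taxadiene and shares its ions at m/z 272, 257, 122 and 107. The truncated form can raise it far more, and so may win the ranking without adding any taxadiene. An internal standard cannot correct for this.

Include empty-vector and synthase-only plants as well, and scan m/z 30–300. Plot 218, 203, 175 and 147, which distinguish the leaf compound, against 272 and 122. Compare spectra from the front, apex and tail of the peak with a taxadiene reference and the reductase-only extracts.

Where both compounds occur, alter the oven program or column until a blend of synthase-only and reductase-only extracts gives separate peaks. Rank the constructs on the taxadiene peak alone. Credit a gain only when that peak grows, matches the full reference spectrum and is missing without the synthase. If the peaks stay merged, report the comparison as undetermined, since subtracting a control area assumes that the synthase leaves the leaf compound unchanged.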